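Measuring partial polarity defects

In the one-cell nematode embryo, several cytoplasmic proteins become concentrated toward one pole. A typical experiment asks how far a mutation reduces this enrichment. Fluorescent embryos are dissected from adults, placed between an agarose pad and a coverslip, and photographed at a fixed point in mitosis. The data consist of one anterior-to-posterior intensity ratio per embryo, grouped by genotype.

Select embryos by their stage at the moment compression starts. Inspect them immediately in transmitted light and retain, for every genotype, only those in which maternal pronuclear migration was underway or complete. Such embryos established polarity within the parent, which the presence of two pronuclei alone does not guarantee. Younger or unstageable specimens must be replaced, never matured under glass. Early pressure can make weak mutants variable while leaving controls unaffected, so uniform mounting offers no protection. The practice rests on observations of one par-1 mutant. For others, compare early-mounted and late-mounted ratio distributions at one landmark.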